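Dear student,

When one number stands for several things that behave differently, a strong effect in one of them can fade from view.

In cells lining blood vessels, the regulator DLC1 can block activation of the signalling protein Rho at the bottom membrane. Grind up whole cells and it seems to do nothing, because active Rho from elsewhere swamps the change. Imaging that membrane alone reveals it.

Likewise, a diet can spare warm-reared nematodes from early death without helping older ones. A test across the whole lifespan may miss this, because late deaths dilute or offset the early benefit, whereas plotting mortality by age shows it. In both cases, the parts must be seen separately.

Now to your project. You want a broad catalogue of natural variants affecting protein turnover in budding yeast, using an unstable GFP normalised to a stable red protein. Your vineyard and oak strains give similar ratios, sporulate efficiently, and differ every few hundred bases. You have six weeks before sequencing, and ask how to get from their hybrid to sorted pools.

Selection sees only the total for each block of DNA inherited together. That block is your whole-cell extract, and a stabilising allele beside a destabilising one resembles early survival offset by later deaths. Sort after one meiosis and you may miss both, concluding that few genes matter. Here, though, no change of microscope or statistic will part the components. You need recombination.

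Unselected intercrossing can yield more loci, besides sharper positions, probably because such opposed neighbours are frequent. Sporulate the hybrid, then do two rounds of random bulk mating and sporulation with large populations. Collect over a million haploids of one mating type and sort about 100,000 from each 5% tail. Re-sort only if time remains, since that chiefly reinforces exposed signals. Experience elsewhere is mixed, so process some first-meiosis haploids alongside, and check whether the intercross gives more loci at an equal false discovery rate.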